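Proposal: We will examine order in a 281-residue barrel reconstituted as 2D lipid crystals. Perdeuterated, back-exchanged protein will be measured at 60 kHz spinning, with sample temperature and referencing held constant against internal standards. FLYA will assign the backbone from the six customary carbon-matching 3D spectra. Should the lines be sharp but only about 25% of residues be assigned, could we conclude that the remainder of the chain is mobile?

Review: Drift between spectra would be the usual objection, but your control of temperature and referencing answers it.

My concern is that failure to identify something is being treated as its absence. A procedure that demands a unique match returns nothing when there is no candidate, and also when there are too many. Its silence cannot distinguish the two.

In your case, motion could remove the candidates, but crowding could supply too many. Carbon shifts are bundled solely by their amide peak, amides overlap in a chain this long, and each bundle may suit several neighbors. Probably for this reason, even a well-ordered barrel with excellent resolution can come out only a quarter assigned. You would risk describing rigid strands as mobile, so the conclusion would not follow.

Please write one full additional pair into the initial request, keeping the six. Use (H)CANH and short pilot acquisitions to judge sensitivity. If it is adequate, record the 4D experiments (H)COCANH and (H)(CO)CACONH, which read CO and CA together. If not, consider the 3D experiments (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens. Experience is limited, but either pair can approximately double the assigned fraction, whereas later additions contribute little. Neither restores signals lost to motion, so any strands gained were there to be seen all along. Confirm those stretches in the spectra and extend them manually before interpreting the gaps.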